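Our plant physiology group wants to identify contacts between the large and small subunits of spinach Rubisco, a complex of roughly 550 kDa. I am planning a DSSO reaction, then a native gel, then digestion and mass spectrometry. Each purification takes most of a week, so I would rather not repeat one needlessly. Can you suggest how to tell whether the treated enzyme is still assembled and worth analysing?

Add a size-exclusion run, and discard nothing until you have seen it. A native gel can understate how much cross-linked complex is intact. DSSO-treated native human alpha-2-macroglobulin partly separates into halves on pore-limited gels while remaining mostly whole in solution. That behaviour is not established for Rubisco, so check for it if faster bands appear.

Set aside some enzyme with solvent alone. After the reaction, quench both portions with 50 mM Tris-HCl. Load them at equal concentrations on a resin that resolves Rubisco from species of half and twice its mass, such as Superose 6.

Look first at the control. If it comes apart, correct the preparation or running conditions. If it is intact and the treated complex is mostly gone, lower the DSSO dose, rejecting any batch that yields too little. Where both give a peak at the expected position, keep the well-resolved treated fractions and exclude shoulders and larger material. If those fractions hold enough protein, digest them, even with faster bands still visible on a gel.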